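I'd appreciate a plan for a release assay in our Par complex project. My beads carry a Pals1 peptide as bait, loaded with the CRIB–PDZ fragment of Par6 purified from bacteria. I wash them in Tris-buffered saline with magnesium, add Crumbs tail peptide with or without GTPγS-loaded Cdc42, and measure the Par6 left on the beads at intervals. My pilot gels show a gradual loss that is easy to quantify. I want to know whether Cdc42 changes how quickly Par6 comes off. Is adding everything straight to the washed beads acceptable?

The usual approach is to add regulators directly to washed beads, and its flaw appears when the beads hold a stalled kinase such as aPKC–Par6 on Lgl. That complex behaves as mostly nucleotide-free after isolation, so added ATP releases it quickly and skips the ADP departure that Cdc42 and Crumbs appear to accelerate. In that case, you would restore Mg-ADP first.

Your beads hold only a Par6 fragment and a peptide. There is no kinase pocket to empty and no phosphorylation driving release, so ADP loading would accomplish nothing. Direct addition is right.

Split one batch of washed beads among buffer alone, Crumbs peptide alone, Cdc42 alone and both together. Match the GTPγS, magnesium and temperature across tubes. Take a zero sample, start the reactions, and use the intervals that worked in your pilot, separating the beads promptly each time. Keep the bead volume constant, express retained Par6 as a fraction of its starting amount, and compare early slopes. Repeat with independently prepared protein before concluding that Cdc42 changes the rate.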